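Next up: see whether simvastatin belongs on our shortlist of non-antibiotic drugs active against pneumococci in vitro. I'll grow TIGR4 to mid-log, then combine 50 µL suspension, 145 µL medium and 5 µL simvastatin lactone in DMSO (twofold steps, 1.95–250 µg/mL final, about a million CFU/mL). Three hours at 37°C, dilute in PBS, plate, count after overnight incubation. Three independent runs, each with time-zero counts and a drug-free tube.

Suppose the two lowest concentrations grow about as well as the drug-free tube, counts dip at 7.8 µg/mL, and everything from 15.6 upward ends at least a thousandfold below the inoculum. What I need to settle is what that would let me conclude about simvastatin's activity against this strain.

That result would show simvastatin lactone is bactericidal against TIGR4 under these conditions, with at least a three-log kill in three hours from 15.6 µg/mL (about 37 µM) and partial activity at 7.8. Counts ending below the inoculum establish killing.

Could the DMSO be responsible? Every drug tube contains the same 2.5%, and the two lowest doses grow like the drug-free tube, so the solvent is tolerated and the killing tracks simvastatin. A solvent level that doesn't even slow growth might nudge the threshold, but is very unlikely to turn an inactive compound into a thousandfold killer. Simvastatin goes on the in vitro shortlist.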